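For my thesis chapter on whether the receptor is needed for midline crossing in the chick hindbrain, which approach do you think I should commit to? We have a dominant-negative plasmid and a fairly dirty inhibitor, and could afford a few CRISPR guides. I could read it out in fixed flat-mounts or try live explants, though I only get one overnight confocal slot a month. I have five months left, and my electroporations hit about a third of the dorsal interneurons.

Commit to the dominant-negative with fixed flat-mounts. You already have the plasmid, and hitting a third of the neurons is plenty if you score only labelled axons.

1. In month one, pilot unilateral electroporation with GFP against GFP alone, fixing once controls have crossed. Order two or three guides now.
2. In months two and three, collect eight to ten embryos per condition. Score blind the fraction of axons reaching the floor plate that cross, with embryos as replicates.
3. In month four, confirm with validated guides against a control guide, since dominant-negatives can block related receptors. Switch earlier if the pilot shows nothing.
4. Keep month five for writing.

Skip the inhibitor, which cannot establish specificity. Live explants are worthwhile only to explain a phenotype you have already found.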